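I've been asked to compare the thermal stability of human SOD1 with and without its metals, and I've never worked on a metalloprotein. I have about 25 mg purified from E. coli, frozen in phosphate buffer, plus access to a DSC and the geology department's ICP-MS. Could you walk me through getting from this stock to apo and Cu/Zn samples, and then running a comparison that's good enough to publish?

Keep 5 mg as isolated, strip the rest, then remetallate half, since SOD1 from E. coli is unevenly loaded. Use acid-washed plastic and Chelex-treat your metal-free buffers.

1. Dialyse at 4 °C against 50 mM acetate, 10 mM EDTA, pH 3.8, then acetate with 100 mM NaCl to remove bound EDTA, then acetate at pH 5.5. Allow a day and several changes each.
2. Measure concentration (apo ε280 is about 10,800 M⁻¹ cm⁻¹ per dimer). To half, slowly add one ZnSO4 per subunit, then one CuSO4, incubating overnight after each.
3. Dialyse all three samples separately into the same batch of 20 mM HEPES, pH 7.8.
4. Run ICP-MS on nitric acid digests, with dialysate blanks. Aim for under 0.05 of each metal per subunit for apo and 0.9 to 1.1 for holo, repeating stripping or loading if needed.
5. Confirm the disulfide by alkylation and non-reducing SDS-PAGE, since reduction lowers the melting temperature.
6. Check free cysteines, which copper can irreversibly oxidise even when metal content and activity look right. Incubate 0.5 mg/ml protein with 3 mM fresh 5 kDa maleimide-PEG (1% SDS, pH 7, 37 °C, three hours), then run SDS-PAGE. Less upward shifting than in as-isolated protein means lost thiols.
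7. Scan all three at 0.5 to 1 mg/ml, matching concentrations, against dialysate at 1 °C/min from 20 to 110 °C under pressure. Expect apo around 50 to 60 °C and holo around 90 °C. Run apo first to avoid metal carryover.

Oxidation might affect melting, so strip some holo again and check that it melts like apo. If it doesn't, or thiols were lost, compare apo with as-isolated protein instead.

For publication, process three portions independently and report metal contents alongside melting temperatures. Rescan to test reversibility, and report only apparent Tm where unfolding is irreversible.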